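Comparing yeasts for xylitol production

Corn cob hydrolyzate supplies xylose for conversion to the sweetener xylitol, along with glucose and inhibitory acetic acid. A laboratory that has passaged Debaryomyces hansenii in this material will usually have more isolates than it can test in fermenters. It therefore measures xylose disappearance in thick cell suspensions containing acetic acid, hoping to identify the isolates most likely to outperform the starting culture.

A thick suspension grows for few generations, so its behavior depends heavily on how the cells were raised. Xylose-grown cells reveal induced capacity. Glucose-grown cells also reveal how readily xylose metabolism starts under acid stress. Adaptation may improve either trait, and a single preculture can therefore put isolates in the wrong order for the process.

Raise every isolate and the starting culture on each sugar separately, at 50 g/L. Harvest at equivalent stages while sugar remains, wash without sugar, and promptly suspend at an optical density of 40–50 in 60 g/L xylose. Include 0, 5, 10 and 15 g/L acetic acid, holding pH and aeration constant.

Divide the xylose consumed per liter by elapsed time and by mean biomass concentration. Count from inoculation to a shared endpoint before any suspension runs out. Rank the two sets separately, preferring the glucose-grown order when production cells will consume glucose first.

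Rank reversal is only thinly documented, in a different yeast, so check for an isolate × preculture interaction. Confirm xylitol yield and volumetric productivity in real hydrolyzate.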